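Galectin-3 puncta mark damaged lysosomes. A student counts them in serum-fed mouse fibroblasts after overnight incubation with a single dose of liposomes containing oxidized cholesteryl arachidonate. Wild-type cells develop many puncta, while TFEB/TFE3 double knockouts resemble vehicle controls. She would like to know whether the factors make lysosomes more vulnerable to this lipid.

Each count results from two successive events: lipid reaches a lysosome, and that lysosome leaks. Thus puncta = f(load), while load = g(dose, time). Deleting the factors could change either function, and counts at one dose cannot reveal which. Fed double knockouts can have a low g, retaining less dextran and acquiring no detectable cholesterol from liposomes. With load near zero, even fragile lysosomes would stay intact.

It follows that comparing f requires measuring g first. Expose both lines to a range of doses, reaching higher in knockouts, and harvest washed cells at early and overnight times. Quantify the cargo per milligram of protein, subtract vehicle content, and confirm lysosomal delivery microscopically. Do this even if you expect a deficit, since experience varies among laboratories.

Next, read off the dose each line needs for several common loads. Repeat the overnight treatment at those doses, checking vehicle toxicity and actual load. Fit puncta = genotype + load + genotype × load. Superimposed curves suggest the protection was poor delivery, while separated curves support altered vulnerability. Without shared loads, vulnerability remains undetermined.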